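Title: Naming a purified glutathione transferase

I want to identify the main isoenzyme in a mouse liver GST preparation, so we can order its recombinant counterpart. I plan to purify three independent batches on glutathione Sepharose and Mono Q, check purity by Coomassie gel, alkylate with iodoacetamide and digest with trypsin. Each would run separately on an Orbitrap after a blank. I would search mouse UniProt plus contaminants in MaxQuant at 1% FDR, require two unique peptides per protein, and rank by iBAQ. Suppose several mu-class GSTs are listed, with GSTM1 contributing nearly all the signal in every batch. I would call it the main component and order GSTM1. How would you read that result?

An iBAQ value is the summed peptide intensity assigned to a protein, divided by its number of theoretically observable peptides. The question is therefore whether GSTM1 could collect nearly all the signal while another isoenzyme made up most of the preparation.

The most plausible route is shared sequence. Mu-class GSTs have tryptic peptides in common, and MaxQuant assigns these to the protein group with the most identified peptides. GSTM1 could thus be credited with intensity from its relatives, and requiring two unique peptides does not prevent that. However, the common mouse mu subunits are only roughly 80% identical, so each yields many distinguishing peptides. If GSTM2 or GSTM3 dominated, its own peptides would be intense and would remain assigned to it, giving it a substantial share of the total. Shared peptides could reverse a close ranking or exaggerate purity, but are unlikely to create such a lopsided result.

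Differences in ionisation and digestion also seem too small, since they partly average out across related proteins of similar length. An abundant alpha or pi subunit could hide within the same Coomassie band, but would appear through its own peptides in a search of the mouse database. Carryover is addressed by the blanks and could hardly outweigh the main protein in a purified digest.

Glutathione Sepharose and Mono Q do select among isoenzymes, so the proportions need not match those in intact liver. That does not affect a claim about the preparation itself. Digestion also erases information about subunit pairing, but with so little of any other subunit, heterodimers could account for only a minor fraction.

GSTM1 is very likely the main component, which also fits its being a major mouse liver GST, although its iBAQ share is not an exact purity figure. The risk of naming the wrong isoenzyme is low, so go ahead as planned and order recombinant mouse GSTM1.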